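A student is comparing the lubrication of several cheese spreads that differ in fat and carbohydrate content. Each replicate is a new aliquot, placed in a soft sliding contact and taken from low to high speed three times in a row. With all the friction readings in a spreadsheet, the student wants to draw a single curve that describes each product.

These samples are emulsions, and only one sweep per aliquot began on material that had never been rubbed.

**1. Why does that matter?**

Sliding apparently fuses fat droplets into a persistent, slippery layer. Some formulations lose more friction this way than others, so an average of all three sweeps can understate both friction and the contrasts between products.

**2. Which curve should the student draw?**

The student should take sweep one from every aliquot of a product and plot its mean and standard deviation at each speed. Individual traces need checking before smoothing, because the material may already be altered beyond a local dip.

**3. What are the remaining sweeps good for?**

Averaged separately by sweep number, they show how well each spread withstands shear. For each aliquot, subtract the third peak friction from the first and divide by the first. A small value, with constant peak width and no dip, suggests stability. Curve shapes are only indirect evidence of droplet fusion, which microscopy before and after sliding can test.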